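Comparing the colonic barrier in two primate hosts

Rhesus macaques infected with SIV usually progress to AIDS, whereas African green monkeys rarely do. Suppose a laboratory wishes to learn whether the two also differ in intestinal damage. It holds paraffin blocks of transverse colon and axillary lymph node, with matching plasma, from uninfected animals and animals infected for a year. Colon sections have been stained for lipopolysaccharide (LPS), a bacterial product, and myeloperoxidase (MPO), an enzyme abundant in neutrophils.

The amount of stain cannot say which species has the better barrier. Healthy green monkeys show more LPS and MPO in the lamina propria than healthy rhesus, and overlap some chronically infected rhesus. Even so, their epithelium is continuous and their peripheral nodes are almost devoid of LPS. What a section contains depends on uptake, retention and resident cells as well as on what leaks in. Green monkey phagocytes may hold and tolerate LPS, although this idea is untested.

The most important step is therefore to establish an uninfected baseline for every species and tissue. For each animal, calculate 100 × positive area / tissue area for LPS-core and MPO, averaged over about 9–12 fields at 200×. Judge infection by departure from the matching baseline, relative to variation among individuals. Chronically infected rhesus tissue serves as the positive control.

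Next, examine the barrier itself. Stain for the tight junction protein claudin-3, trace three or four stitched lengths of epithelium at 100×, and calculate 100 × damaged length / total length.

Then follow the microbial material. Stain the colon with polyclonal anti-E. coli, which gives little signal in green monkeys despite their abundant LPS. Stain the axillary node for both microbial markers, which can be plentiful there in chronically infected rhesus. Finally, compare the histology with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, ideally sampled before and after infection in the same animals.

High, unchanging colonic staining with unbroken epithelium and clean nodes signifies local containment, the expected pattern in green monkeys. A rise above baseline with breaks and distant deposits signifies barrier failure.

The green monkey baseline rests on a few adult males of Caribbean origin, and no dependable fold difference from rhesus exists. Diet, microbiota and staining batch could contribute, so each laboratory should process its own controls from both species side by side.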